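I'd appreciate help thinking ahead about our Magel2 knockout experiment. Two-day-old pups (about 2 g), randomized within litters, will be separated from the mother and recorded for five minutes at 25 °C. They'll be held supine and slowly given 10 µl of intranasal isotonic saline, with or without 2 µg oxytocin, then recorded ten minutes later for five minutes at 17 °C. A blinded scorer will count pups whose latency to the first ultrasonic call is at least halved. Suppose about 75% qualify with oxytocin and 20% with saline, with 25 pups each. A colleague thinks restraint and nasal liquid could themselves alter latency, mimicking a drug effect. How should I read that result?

Read it as a real effect of oxytocin: treated knockout pups are much more likely to call sooner in the cool trial.

Being held supine and receiving 10 µl nasally is a considerable disturbance for a 2 g pup, and it could well alter latency. But both groups get the same restraint, volume, vehicle and ten-minute wait, so those effects are already included in the saline group's 20%. To mimic a drug effect, handling would have to differ systematically between the groups, and nothing in your procedure suggests that it would. The peptide is only about 0.2 mM, which adds negligibly to the saline's osmolarity. Randomizing within litters and scoring blind also protect against litter differences and scorer expectations.

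The gap is well beyond plausible chance. About 19 of 25 against 5 of 25 is a difference of roughly 55 percentage points, with a rough 95% interval of 30 to 75 and p below 0.001. Report both proportions and that difference, and tell your colleague that the saline group provides the handling control.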